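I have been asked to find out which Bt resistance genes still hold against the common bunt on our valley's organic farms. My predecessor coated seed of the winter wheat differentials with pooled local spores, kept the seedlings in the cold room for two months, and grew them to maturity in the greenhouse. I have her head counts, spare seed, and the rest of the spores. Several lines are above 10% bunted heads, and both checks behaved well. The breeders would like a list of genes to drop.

What catches my eye is the two months of constant cold followed by indoor growth. The 10% cutoff is a field criterion, and these plants never saw a field. Long early cold probably favors infection and weakens certain resistances, so the same spores could defeat a few times as many genes indoors as outside. I cannot write a drop list from these counts.

Do the checks reassure me? They shouldn't. The susceptible one is already near its ceiling, and strong resistance stays clean in either setting. Even a similar ranking would not help, since lines can keep their order while crossing the cutoff.

So I need a field nursery, and I will run it this way:

1. I will coat all differentials and both checks with the remaining spores at about 0.75 g per 100 g of seed.
2. I will sow in autumn into soil at 5–10 °C, with at least two randomized blocks and roughly 140 plants per plot, and repeat next season.
3. I will calculate 100 × bunted heads / total heads, counting any head with a bunted spikelet. If the susceptible check falls below about 50%, I will distrust the passes.
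4. I will call a gene overcome only if it repeatedly exceeds 10% outdoors, and keep it if it stays at or below that.
5. Borderline or conflicting lines go back to the field. Pooled spores can hide rare races, but an indoor retest would confuse virulence with environment.
6. Genes that fail only indoors stay in the program, flagged as possibly environment-sensitive and combined with other effective genes. Indoor failures in lines that cannot overwinter remain unresolved.

The evidence on the size of this shift is thin, and cold has not been isolated as its cause. Comparing her verdicts with mine, line by line, will show what happens with our spores. For now, the breeders get a rough ranking with every failure marked unconfirmed.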